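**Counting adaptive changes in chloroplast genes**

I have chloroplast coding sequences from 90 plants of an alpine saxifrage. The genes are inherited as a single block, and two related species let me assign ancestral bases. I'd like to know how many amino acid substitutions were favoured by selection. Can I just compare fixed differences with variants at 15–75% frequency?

**Best answer**

That cutoff may inflate your count. In a linked block, sweeps fix mildly harmful passengers. Variants above 75% reveal this relaxed constraint, so dropping them lets passengers pass for adaptations.

Diagnose first. Split derived variants into low (below 15%), medium (15–75%) and high (above 75%, unfixed). In each class, find R = non-synonymous count/(synonymous count + 1). Find WA by averaging i × (non-synonymous variants carried by i plants) over every i in the class, including zeros. WS is its synonymous counterpart.

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

Bootstrap whole sequences for intervals. Clearly positive D1, with a positive 15–75% estimate, suggests hitchhiking, so keep everything unfixed from 15% upward. Near-zero D1, negative D2 and positive D3 indicate competing beneficial mutations, so keep 15–75%. Strongly negative D2 with D3 at or below zero indicates background selection, where both windows can badly undercount whatever D1 shows.

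Report a = kA − kS × PA/(PS + 1) for both windows, with k counting fixed differences and P polymorphisms (A non-synonymous, S synonymous). These rules come from limited simulations and give only the direction of bias.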